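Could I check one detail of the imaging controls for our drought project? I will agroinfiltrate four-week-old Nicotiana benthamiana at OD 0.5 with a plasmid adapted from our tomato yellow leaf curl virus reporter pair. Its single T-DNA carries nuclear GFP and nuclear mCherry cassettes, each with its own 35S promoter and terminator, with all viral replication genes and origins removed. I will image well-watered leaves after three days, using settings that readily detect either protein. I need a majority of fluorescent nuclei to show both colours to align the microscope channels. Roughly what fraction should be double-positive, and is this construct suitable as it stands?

What matters for your alignment is whether a cell that receives one reporter also receives and expresses the other. With reporters in separate Agrobacterium strains, that depends on two deliveries. Your cassettes share one T-DNA, so they normally arrive together, and OD 0.5 mainly determines how many cells light up.

The viral ancestry is worth a moment, because replicating reporters can behave quite differently. Amplification and competition between replicons can leave individual cells dominated by one colour. That requires replication proteins and an origin, however, and you have removed both. What remains is an ordinary transient expression construct, so any tendency of the parent pair to separate into red and green cells should not carry over.

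Linkage is not perfect. A truncated T-DNA can lose one cassette, and repeated 35S sequences can occasionally recombine. Competent leaf cells usually receive several T-DNA copies at this inoculum, though, so an intact copy will generally cover for a damaged one. Silencing is also unlikely to remove one colour selectively from much of the leaf by day three, when expression in four-week-old plants is usually strong. Each gene has its own promoter and terminator, so neither depends on translation of the other.

As for detection, mCherry matures more slowly than GFP, but three days is ample, and your settings readily detect both. Their brightness ratio will vary among nuclei without preventing you from matching positions. Drought effects do not enter into it, since these leaves are well watered.

Expect roughly 90% or more of fluorescent nuclei to show both colours. The exact percentage is an estimate, but I am very confident you will have the majority you need. The construct is suitable as it stands.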